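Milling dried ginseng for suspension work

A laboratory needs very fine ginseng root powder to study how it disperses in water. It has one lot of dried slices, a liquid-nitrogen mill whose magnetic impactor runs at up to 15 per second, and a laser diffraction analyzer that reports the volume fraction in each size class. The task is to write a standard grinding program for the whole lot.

The most important decision is the impactor rate. It is tempting to choose the maximum and grind until the powder is fine enough, but size can pass through a minimum at an intermediate rate. Full speed may leave particles about twice as large, and further cycles can leave them unchanged or even coarser. Work in the following order.

1. Fix the vial and the load you will use routinely. Begin at 10 per second with four 3-minute cycles, precooling for 5 minutes and cooling for 1 minute between cycles.
2. Repeat with fresh root at 8, 12 and 15 per second. Use small steps around the best value, since an error of two can make the powder about half again as coarse.
3. For each powder, calculate the surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ and the fractions sum to one. Prefer the lowest value, and inspect D90, the 90th-percentile diameter, for leftover coarse material.
4. At the winning rate, try four cycles of 1, 2, 3, 4 and 5 minutes each. Adopt the shortest duration beyond which size barely improves.
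5. Verify that rate and its neighbors on independently milled loads. Whenever size stalls at a fast setting, slow the impactor before adding cycles.

If trials are impossible, use four 4-minute cycles at 10 per second.

Roasting beforehand at 180 °C for 15 minutes may roughly halve the size again, although 18 minutes or more risks scorching and losing some of that benefit. It alters color, solubility and composition, so omit it when native dispersion is the subject.

These starting values rest on narrow evidence from a single material and instrument. Compare rates again after any change of material, load or vial, and do not apply the values to ball or rotor mills.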